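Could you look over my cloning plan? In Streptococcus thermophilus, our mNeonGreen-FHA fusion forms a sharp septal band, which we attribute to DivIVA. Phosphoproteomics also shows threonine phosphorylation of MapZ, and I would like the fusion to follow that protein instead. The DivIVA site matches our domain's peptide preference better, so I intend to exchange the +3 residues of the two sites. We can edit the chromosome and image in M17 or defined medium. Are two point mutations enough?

I would not count on them. Even exchanging the whole local motif can leave the old target recruiting and the new one dark. The domain may touch a second surface on its target, or that target may provide most of the available phosphothreonine through abundance, exposure or slow dephosphorylation. I would work in this order.

1. Establish the target. Change each candidate phosphothreonine to alanine and measure septal signal relative to cytoplasm. Check cell shape in your imaging medium, since defects may differ between your two media. Removing the main site need not uncover another.

2. Image several FHA domains with different peptide preferences in those strains. If all depend on DivIVA, availability becomes a serious explanation, though still unproven.

3. Make your exchange as a diagnostic, covering −2 to +3. Confirm that both chimeras remain phosphorylated, or a dark septum will tell you little about binding.

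4. Put most of your effort into this step and the next. Model the domain with each complete phosphorylated protein in AlphaFold3. Both may dock with similar confidence, so compare the interfaces and predicted aligned errors. Look for contacts that only the real target makes, including outside the domain's usual binding loops.

5. Change a couple of contact residues in the target, then in the sensor, then in both. A non-recruiting FHA homolog can supply replacement loop residues. Reduced signal from either side, with a further drop in combination, supports the contact. Check phosphorylation and sensor levels, and watch for bright aggregates, which can imitate lost binding.

6. Attempt retargeting in cells lacking the original site, either by screening other domains or by giving MapZ both the motif and the second surface. Require dependence on the kinase and the MapZ threonine. Restore the original site and retest if your final experiment needs it.

Neither retargeting route is established, and images do not measure affinity, so budget this as exploratory work.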